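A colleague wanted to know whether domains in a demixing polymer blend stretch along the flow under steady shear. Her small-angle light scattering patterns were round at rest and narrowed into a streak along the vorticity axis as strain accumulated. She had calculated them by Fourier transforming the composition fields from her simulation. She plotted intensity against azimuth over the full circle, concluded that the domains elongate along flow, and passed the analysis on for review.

Start by establishing what produced the pattern, which here is the simulated composition field alone. When a real laser crosses rheometer plates, the glass or optics can add a similar streak, and that calls for sample-free images at several plate rotations and masking of confirmed artifacts. Her calculation involves no glass or optical path, so that source is absent, and a mask would discard real signal. The full-circle profile should go ahead as it stands. Objects that are long in one direction scatter narrowly in that direction, so her reading of flow-elongated domains in the model is right.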